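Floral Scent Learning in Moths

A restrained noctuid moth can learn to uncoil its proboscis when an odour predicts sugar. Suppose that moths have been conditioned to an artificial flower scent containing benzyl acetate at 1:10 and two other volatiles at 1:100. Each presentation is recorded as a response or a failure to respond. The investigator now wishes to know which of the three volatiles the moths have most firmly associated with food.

Present all three at a common dilution about tenfold below the lowest used in training, here 1:1000. At training strength, even a poorly learnt volatile may elicit uncoiling, leaving a binary score no room to reveal better learning.

First confirm that other moths can learn and discriminate each volatile at that dilution. The tenfold guideline comes from limited honeybee evidence, so pilot both dilution and training schedule. Lower the concentration if all volatiles match the scent, and raise it partway if none elicits responses.

Train at least 30 moths per blend. Give unrewarded tests at 1:1000, 1:100 and finally 1:10, randomising within levels and briefly rewarding the blend between tests. Retain moths that keep responding to it, and state how many were excluded. Separate groups per dilution avoid confounding concentration with further training, while equal-ratio blends and rotation of the dominant volatile show whether abundance explains any advantage.

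Use Cochran's Q, then McNemar tests against the blend at 0.05/k for k comparisons. Always give proportions, and treat rankings as specific to the blend.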